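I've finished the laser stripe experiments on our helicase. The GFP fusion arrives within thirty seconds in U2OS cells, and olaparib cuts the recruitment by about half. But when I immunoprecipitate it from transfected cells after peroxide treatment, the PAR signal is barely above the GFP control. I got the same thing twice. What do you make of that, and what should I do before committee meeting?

My best bet is that the PAR is being degraded during your immunoprecipitation. PARG stays active in lysates, and the peroxide response itself fades quickly. The weak pulldown doesn't undermine your imaging, which supports recruitment that depends partly on PARP activity.

The quickest check is to blot your inputs for PAR beside identically treated cells lysed directly in hot SDS buffer, for both the fusion and GFP alone. A strong smear only in the SDS sample means you are losing polymer during handling. Add 1 to 10 µM PDD00017273 and 10 µM olaparib to the lysis buffer, and work cold. If no sample has a smear, use fresh peroxide at 1 mM for 5 to 10 minutes in pyruvate-free medium, with a PARG inhibitor added 30 minutes beforehand.

If the smear is much weaker with the fusion than with GFP, overexpression may be suppressing PAR production. Excess CHD6 does this, though other helicases may not, and PARG inhibition cannot preserve polymer that was never made. In that case, incubate extract from untreated cells with biotin-PAR on streptavidin beads and blot for GFP, with biotin-only beads, GFP alone and a known binder such as CHD4 as controls.

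If the input PAR is good, check the pellet for your helicase, since the damage-bound fraction may be discarded with the chromatin. Brief sonication or benzonase should release it. If it is already soluble, the association may be too transient to survive washing, or diluted by excess unengaged fusion protein. Try less plasmid and three quick washes at 150 mM salt, then fall back on 10 minutes of crosslinking with 0.5% formaldehyde.

It is also possible that the helicase neither carries nor binds much PAR, and instead follows PARP-dependent chromatin opening. A PAR overlay on the immunoprecipitated protein would test direct binding, while a denaturing pulldown would test covalent modification.

Before committee, I'd do the input check and, if PAR induction is intact, one improved pulldown with untreated, peroxide, and peroxide plus olaparib samples, keeping the GFP control. Probe for PARP1 too, and keep the whole lane, since PAR runs as a high smear. Lead your presentation with the recruitment curves and describe the mechanism as open. Expect a question about the remaining half of the recruitment, for which PAR staining at the stripes would show whether olaparib inhibition was complete.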